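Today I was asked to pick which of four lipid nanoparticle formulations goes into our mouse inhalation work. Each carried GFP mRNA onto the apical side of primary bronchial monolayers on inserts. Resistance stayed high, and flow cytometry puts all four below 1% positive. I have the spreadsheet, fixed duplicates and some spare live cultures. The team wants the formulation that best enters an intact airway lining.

My ranking depends on which cells glowed. Unpolarized cells perched on a sealed sheet could supply most of these rare positives, and flow would mix them in. Scoring the top layer would favor them further.

I'll stain the duplicates for nuclei, ZO-1 and E-cadherin, locate each positive in confocal XZ and YZ views, and rank by integrated positives per integrated cell, listing overlying cells separately. Before penalizing a formulation, I'll examine undosed inserts, earlier time points and apical washes, since its positives might have been transfected within the sheet and then expelled.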